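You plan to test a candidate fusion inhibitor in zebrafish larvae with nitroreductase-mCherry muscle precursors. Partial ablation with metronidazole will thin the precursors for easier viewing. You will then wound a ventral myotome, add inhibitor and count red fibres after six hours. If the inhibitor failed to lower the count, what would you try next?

**Model answer.** The assay treats arrival of a label as arrival of a cell. Labels that get loose can arrive alone, as when free fluorescent protein passes between plant root cells and makes silent neighbours appear to express a gene. Here, dying precursors probably release mCherry that enters injured fibres. Even a perfect fusion inhibitor could then look useless.

Change the scoring before raising the dose, because ablation plus wounding can briefly redden existing fibres without fusion. Image the same myotomes before wounding, hours afterwards and daily for three days, with and without inhibitor. Exclude fibres already red and those whose early colour fades. Compare only fibres gaining lasting label from about one to two days, checking doubtful fusions by time-lapse every ten minutes.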